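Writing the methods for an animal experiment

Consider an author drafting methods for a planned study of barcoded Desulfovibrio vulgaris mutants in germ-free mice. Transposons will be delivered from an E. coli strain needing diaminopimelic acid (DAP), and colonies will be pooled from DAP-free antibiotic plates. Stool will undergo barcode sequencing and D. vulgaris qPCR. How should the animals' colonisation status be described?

The word "monocolonised" needs evidence that neither assay supplies. Mice given similarly prepared Bilophila libraries can shed E. coli DNA, and the same could hold for Desulfovibrio. The protocol should include aerobic plating of inoculum and stool, with and without DAP, using the donor as a positive control. Negative plates warrant the word, accompanied by a detection limit. Finding E. coli means reporting a mixed exposure and confirming key effects with a pure inoculum. Until those tests are done, the author should write "mice given the library" and say that E. coli was not excluded.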